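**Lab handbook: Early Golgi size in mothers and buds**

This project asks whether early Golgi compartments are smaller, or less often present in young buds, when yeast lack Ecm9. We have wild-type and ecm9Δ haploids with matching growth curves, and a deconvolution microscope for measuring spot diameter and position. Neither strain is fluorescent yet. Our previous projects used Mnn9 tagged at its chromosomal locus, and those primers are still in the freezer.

1. **Choose a marker outside the mannosylation pathway, starting with Yol107w-3×EGFP in place of Mnn9.** This Golgi membrane protein accepts that C-terminal tag in both backgrounds. Mnn9 and its partner Anp1 have two drawbacks in ecm9Δ. Their tagged strains can be unobtainable despite the mutant's normal growth, probably because a slightly weakened enzyme overburdens an impaired pathway. Both are also depleted from the mutant's Golgi, so a bud could look empty while containing cisternae. Shrinking the tag cannot correct that depletion.

2. **Write down the strain's defects before picking a reserve marker.** Underglycosylation, a thin mannoprotein layer, or sensitivity to zymolyase or calcofluor white all argue against mannosylation proteins. Exclude Vrg4 too, because it delivers GDP-mannose to the same enzymes.

3. **Transform both haploids on the same day, with a SEC7 tagging control.** Sec7 accepts 3×mCherry, so this separates poor transformation from trouble with your candidate. It labels the late Golgi and cannot replace an early marker.

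4. **Change candidates if yours alone fails, and only in ecm9Δ.** That pattern suggests a genetic interaction, and an occasional colony may have a suppressor or a truncated tag. To establish lethality, tag a heterozygous diploid and dissect tetrads.

5. **Identify the labeled compartment.** Check overlap with Anp1 in wild type and with Sec7 in both strains. Green Yol107w is known as a tool for Golgi purification, so its cis specificity needs confirming. Any red derivative also needs testing for brightness and tolerability.

6. **Measure whole-cell and punctate fluorescence before sizing or counting spots.** At a fixed threshold, a dimmer spot looks smaller or disappears.

7. **Put ECM9 back.** A difference caused by the deletion should reverse.

These precautions rest on a single deletion in a single background, without tetrad confirmation. Keep the Mnn9 primers for strains with intact glycosylation and Golgi recycling.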